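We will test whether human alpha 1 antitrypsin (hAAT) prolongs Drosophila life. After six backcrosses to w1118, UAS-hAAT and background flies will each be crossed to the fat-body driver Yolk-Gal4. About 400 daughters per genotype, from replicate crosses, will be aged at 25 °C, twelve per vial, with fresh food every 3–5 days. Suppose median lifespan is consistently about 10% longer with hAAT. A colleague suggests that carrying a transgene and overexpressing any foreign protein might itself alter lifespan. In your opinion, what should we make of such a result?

Your colleague's suggestion has two parts, and the first concerns the insertion itself. Six backcrosses remove roughly 98% of unlinked donor background, although the insertion site and nearby DNA remain. Both groups then inherit the same driver, and the UAS insertion is heterozygous, which masks most recessive effects. The insertion, its marker or a linked allele would therefore need to extend life dominantly by about 10%. That can happen, but it is not the likeliest explanation after this much background matching.

The second part is the burden of making a foreign protein. Yolk-Gal4 acts in the adult female fat body, so altered development is largely excluded, and any effect of Gal4 itself is shared by the controls. A secreted protein could conceivably compete with yolk production or provoke a mild, protective stress response. To explain your result, though, it would probably have to reduce egg laying appreciably or induce sustained stress signalling. This tissue already secretes large amounts of protein, and expressing an inert foreign protein is usually neutral or somewhat costly. A consistent 10% benefit is not an expected general consequence. By contrast, hAAT has a plausible specific route, since flies use serpins to restrain immune protease cascades, and chronic immune activation shortens life.

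I would take the result as good evidence that fat-body expression of hAAT modestly extends female lifespan under these conditions, with a generic transgene effect as a less likely alternative. Ageing UAS-hAAT heterozygotes without the driver alongside w1118 would check the insertion, and egg counts would reveal a reproductive trade-off. If you later want to claim that protease inhibition is responsible, compare a secreted, inactive hAAT variant at a matched insertion site. Those experiments would sharpen the interpretation, but the straightforward reading is reasonable as it stands.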